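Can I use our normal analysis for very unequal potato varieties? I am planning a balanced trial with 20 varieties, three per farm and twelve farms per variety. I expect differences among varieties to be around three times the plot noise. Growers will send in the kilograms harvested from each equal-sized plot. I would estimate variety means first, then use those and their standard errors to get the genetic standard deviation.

Yes, you can. Wide differences and modest replication cause trouble when growers report only which plot came first, second and third. In that case, a genetic standard deviation around twice the residual one or greater tends to be underestimated by the analysis you describe.

Your growers are sending kilograms. A weight records how far the winner was ahead, and in a balanced trial a variety does not get a larger standard error just because it beats its neighbours every time. The advice to recruit 30 or even 100 farms per variety concerns rankings, so it gives you no reason to enlarge this trial.

Fit yield with variety and farm effects, and save the adjusted variety means with their error covariance matrix. Then fit a random-effects model to those means by restricted maximum likelihood, supplying that matrix as the known sampling error. The square root of the fitted between-variety variance is your genetic standard deviation, in kilograms per plot. Look over the residuals as you normally would, and report the estimate with its confidence interval.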